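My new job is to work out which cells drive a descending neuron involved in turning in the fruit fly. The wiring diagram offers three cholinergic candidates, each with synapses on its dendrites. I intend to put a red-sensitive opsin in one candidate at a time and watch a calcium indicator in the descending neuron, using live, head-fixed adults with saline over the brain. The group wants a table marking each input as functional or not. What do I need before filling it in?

A clear response in saline earns a yes. The difficult entry is a no. In male flies, LC10a contacts aDN dendrites and still evokes no detectable calcium signal there, because inhibition conceals it. If one of my candidates draws a blank, I'll suspect something similar, and blocking inhibition will be my first try.

I'll use CsChrimson, with 1 mM all-trans-retinal in the food. Each run will have four 5 s trains of 630 nm light, with 10 ms pulses at 40 Hz and 20 s between trains. I'll image the stretch of dendrite that receives the candidate's synapses, score the axon separately, and avoid pooling sexes, whose wiring can differ.

For every silent candidate, I'll switch to saline with 150 µM picrotoxin and 50 µM CGP54626, wait 15 minutes, and rerun that field with the drugs still there. I'll also try raising picrotoxin to 300 µM. Between them, the drugs block GABA-A, GABA-B and glutamate-gated chloride receptors. That would ruin a test of an input using those receptors, but my candidates are cholinergic.

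Cells can become active by themselves in picrotoxin, so a lively trace won't be enough. The signal has to follow the trains, and it has to be absent in flies given vehicle and in drug-treated flies that never ate retinal.

Suppose a response does emerge. My money would be on the mapped synapses, though with the whole brain disinhibited I could be watching a detour through other cells. Directness will need its own experiment, and I won't be able to name the site or receptor of the inhibition from a bath treatment. If nothing emerges at 300 µM, I'll verify stimulation in a known target of that candidate.

I'm giving the table three categories: responds in saline, revealed by disinhibition, and inconclusive.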